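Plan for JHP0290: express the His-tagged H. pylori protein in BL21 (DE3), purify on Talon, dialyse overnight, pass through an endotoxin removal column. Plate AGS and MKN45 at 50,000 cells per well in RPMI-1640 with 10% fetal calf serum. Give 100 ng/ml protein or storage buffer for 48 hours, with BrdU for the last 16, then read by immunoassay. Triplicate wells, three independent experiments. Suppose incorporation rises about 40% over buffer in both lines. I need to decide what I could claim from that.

My first thought is whether something from E. coli could raise BrdU incorporation, since buffer alone wouldn't control for lipopolysaccharide travelling with the protein. But the preparation has been through endotoxin removal, and the dose is only 100 ng/ml. If roughly 0.1 to 1 endotoxin unit per microgram remained, the wells would receive about 1 to 10 pg/ml. Effects on epithelial proliferation generally need nanograms to micrograms per millilitre, and these gastric lines are far less sensitive than macrophages. Even reaching 1 ng/ml would require endotoxin at 1% of the protein's mass after cleanup. That makes it an unlikely explanation for a 40% rise in both lines, and an endotoxin measurement on the final stock would document the margin.

I also wonder about crowding, because 50,000 cells could reach confluence if these are 96-well plates. Together with 10% serum, though, that would mostly shrink the room for stimulation. Both arms start alike, so it gives me little reason to suspect a false increase.

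If the rise holds across the three experiments, I would claim that recombinant JHP0290 at 100 ng/ml increases DNA synthesis by about 40% in AGS and MKN45 cells, consistent with a proliferative effect. I would attribute that to the protein. BrdU doesn't establish 40% more cells, so I would add counts before claiming increased cell number, and a role in infected stomach or cancer development would need separate evidence.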